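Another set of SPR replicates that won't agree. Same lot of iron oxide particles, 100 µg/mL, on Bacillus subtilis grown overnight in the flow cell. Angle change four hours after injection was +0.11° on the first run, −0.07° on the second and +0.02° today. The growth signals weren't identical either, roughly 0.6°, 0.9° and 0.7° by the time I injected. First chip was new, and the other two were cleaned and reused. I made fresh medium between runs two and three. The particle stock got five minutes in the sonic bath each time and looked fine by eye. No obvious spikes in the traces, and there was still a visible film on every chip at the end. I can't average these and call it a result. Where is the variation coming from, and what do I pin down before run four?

My best bet is the biofilms. Their growth signals differ by 0.3°, more than your whole spread of responses, so continued growth or detachment could explain either sign. A visible film says little about the bottom few hundred nanometres that SPR senses.

First, extrapolate each trace's last pre-injection hour. If the slopes rank like your results, background drift is the likely culprit.

Dosing can also loosen the film, lowering the angle for hours even as particles arrive. If you saved full scans, check for a sustained rise in reflectivity at the dip minimum. Iron oxide absorbs and scatters light, so this may show arrival earlier, but confirm by confocal.

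For run four:

- Run a medium-only biofilm channel from the same culture and subtract it.
- Fix the inoculum density, growth time and medium batch, and dose once the slope is small and steady.
- Use new chips, since cleaning can change attachment.
- Check particle size in medium by DLS, because aggregates can be invisible by eye.

If three paired runs match their controls in angle and dip depth, arrival is undetectable, so try thinner films or longer exposure.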